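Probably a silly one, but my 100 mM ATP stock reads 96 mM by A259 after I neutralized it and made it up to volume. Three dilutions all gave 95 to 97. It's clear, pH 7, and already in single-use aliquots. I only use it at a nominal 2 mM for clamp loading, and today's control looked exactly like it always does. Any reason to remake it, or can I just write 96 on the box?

Just write 96 on the box. There's no reason to remake it.

Your nominal 2 mM is really 1.92 mM, which is still far more than the clamp loader needs, and your control agrees. Coming out a few percent low is normal, because ATP powder carries a variable amount of water, and the difference is also about the size of the combined error in weighing, diluting and reading. Three dilutions between 95 and 97 are good agreement.

- Label it "96 mM by A259, pH 7" with the date, so nobody has to wonder whether the number was measured or assumed.
- Keep pipetting the same volume as always. If you ever want exactly 2 mM, use 20.8 µl per ml instead of 20, with no need to change the magnesium.
- Store the aliquots at −20 °C, or at −80 °C for the long term. Neutralized ATP is generally good for a year or so frozen. Give each one a quick mix after thawing and keep it on ice.

Next time, if you'd like a round number on the label, stop about 10% short of the final volume, read the absorbance, and then dilute to 100 mM. This batch is ready to use as it is.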